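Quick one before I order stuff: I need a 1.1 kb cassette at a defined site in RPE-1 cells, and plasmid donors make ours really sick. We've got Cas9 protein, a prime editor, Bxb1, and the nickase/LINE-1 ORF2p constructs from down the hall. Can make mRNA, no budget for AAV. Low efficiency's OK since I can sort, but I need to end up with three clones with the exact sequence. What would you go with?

I'd use Cas9 RNP with a long single-stranded DNA donor. It's usually much gentler than plasmid, and HDR is your best bet for exact sequence.

1. Pick a guide cutting within 10 bp of the site, and make sure insertion destroys its target.
2. Order sequence-verified ssDNA with roughly 300 nt homology arms.
3. Nucleofect 200,000 cells with about 50 pmol Cas9 and 100 pmol guide, comparing 0.5, 1 and 2 µg donor.
4. Give half the cells 0.5 to 1 µM AZD7648 for 24 hours. It boosts HDR but can cause large deletions, so favor untreated clones if you get enough.
5. Sort after 7 to 10 days into three or four 96-well plates with 50% conditioned medium.
6. Screen about 30 clones by junction PCR, sequence across the whole insertion from outside both arms, and check copy number by ddPCR. Sequence the other allele too.

If cells arrest after cutting, add dominant-negative p53 mRNA. If even ssDNA is too toxic, switch to nickase/ORF2p, which can be delivered entirely as RNA, but expect to screen more clones for truncations, junction errors and point mutations. I'd skip prime editing plus Bxb1, since it still needs a circular DNA donor and leaves att scars.

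Before ordering, check any selection marker, because hTERT RPE-1 cells are often already puromycin resistant.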